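Why should it matter which sugar keeps a cell from bursting? I read that wall-free Ilyonectria fungal cells can be given DNA successfully in mannitol, but hardly at all in customary sorbitol. The reason is unknown. The general warning is that a concentrated support, if never swapped, can decide the outcome unnoticed.

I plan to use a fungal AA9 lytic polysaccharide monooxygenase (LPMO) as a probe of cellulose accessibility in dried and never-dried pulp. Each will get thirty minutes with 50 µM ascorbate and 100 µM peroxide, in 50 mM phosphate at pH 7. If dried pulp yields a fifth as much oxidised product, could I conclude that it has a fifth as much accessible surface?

I too have an abundant support that I never swap, and abundance lets small chemical effects accumulate. Phosphate stands where sorbitol does, although I claim no shared mechanism. It might penalise the less accessible pulp more, exaggerating the damage from drying.

So I could not draw that conclusion. Phosphate can hasten an LPMO's inactivation and slow its copper reduction about tenfold. Slow reduction costs product only when re-reduction becomes limiting. That is expected, though not directly shown for phosphate, when inaccessible substrate leaves peroxide free to reoxidise the copper.

I will run both pulps in phosphate and MOPS at matched pH, comparing initial rates and total turnover separately. Adding fresh enzyme at plateaus with peroxide remaining will test lifetime, and varying ascorbate from 25 to 800 µM should show whether reduction is shaping the ratio.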